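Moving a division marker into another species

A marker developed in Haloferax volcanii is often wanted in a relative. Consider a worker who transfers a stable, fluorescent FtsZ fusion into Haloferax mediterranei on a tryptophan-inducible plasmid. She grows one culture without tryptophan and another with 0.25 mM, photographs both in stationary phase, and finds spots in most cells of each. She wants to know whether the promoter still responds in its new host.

Spot frequency cannot settle this, because a little leaked protein can probably assemble into a visible spot. In stationary H. volcanii, uninduced cells may be positive as often as induced ones, yet their several small spots are about a tenth as bright as the single induced focus.

She should therefore compare brightness. Starting from tryptophan-free precultures of a strain with trpA, she images both conditions at identical, unsaturated settings spanning at least a tenfold range. She records spot number, size and intensity, keeping rings separate, and plots mean cellular intensity minus background logarithmically beside plasmid-free cells. A labelled, rescaled panel reveals the dim spots.

Next she dilutes each culture into its own fresh medium and images at 0, 6, 12 and 18 hours. Spots from leak should clear by about 12 hours, leaving a useful baseline. Bright single foci that persist are probably aggregates and call for weaker or briefer induction.

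The evidence is narrow even in H. volcanii, so her own measurements must establish the ratio and timing in the new host.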